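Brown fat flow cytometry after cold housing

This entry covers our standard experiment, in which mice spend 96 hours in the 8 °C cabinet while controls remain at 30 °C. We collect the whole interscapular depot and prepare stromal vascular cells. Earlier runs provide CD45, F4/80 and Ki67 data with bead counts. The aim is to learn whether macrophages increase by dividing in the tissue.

1. Resolve cell identity before scoring Ki67. Gate out eosinophils and monocytes, require both CD64 and MerTK for macrophages, and classify remaining CD11c+MHCII+ cells as dendritic cells. This matters most because cold expands monocyte-derived dendritic cells that share F4/80 and can make macrophages appear proliferative.

2. Include CD11b and CD209a to pick out that subset. MHCII cannot do so alone, as resident macrophages also express it.

3. Tabulate cells per depot and cycling fraction by subset and temperature. Their product gives each subset's cycling cells, revealing whether the accumulating population is also the dividing one.

4. Display Ki67+ events on the identity plots, because a few misplaced dendritic cells can inflate a low macrophage value.

5. Give EdU two hours before harvest to confirm DNA synthesis. Record macrophage proliferation only when uptake increases in the macrophage gate from step 1.

6. Relabel earlier counts and percentages as "F4/80+ myeloid cells", since they cannot explain macrophage expansion. Name dendritic cells as probable contributors. That attribution comes from transcripts at a single depot and time point, and steps 1 to 5 test it.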